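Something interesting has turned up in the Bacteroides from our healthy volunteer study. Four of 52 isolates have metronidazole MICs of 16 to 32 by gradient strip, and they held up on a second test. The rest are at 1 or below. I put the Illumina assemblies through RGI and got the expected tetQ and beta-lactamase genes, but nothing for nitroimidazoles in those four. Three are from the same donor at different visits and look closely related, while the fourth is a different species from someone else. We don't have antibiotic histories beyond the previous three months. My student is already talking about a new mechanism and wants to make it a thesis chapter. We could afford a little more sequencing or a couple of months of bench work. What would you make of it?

It's worth pursuing, but a missed nim gene is likelier than a new mechanism, and you probably have just two independent strains. By default, RGI hides hits below its bitscore cutoffs, which can exclude even close variants. Rerun with --include_loose, judge any nim hits by identity and coverage, and cross-check with ResFinder. Search with tblastn against all known Nim proteins, and check the reads, since nim genes often sit beside insertion sequences that break assemblies. Also compare feoAB and pyruvate:ferredoxin oxidoreductase genes with those of susceptible relatives.

Meanwhile, confirm the MICs from pure cultures by agar dilution, with B. fragilis ATCC 25285 alongside, because traces of oxygen mimic resistance.

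If they hold, I'd buy long reads for one isolate per donor. Any candidate gene can then be expressed in a susceptible Bacteroides. With no candidate, try filter mating to test transferability. A divergent or mobile nim in healthy carriers could still make a chapter, but I'd wait for those searches before promising one.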